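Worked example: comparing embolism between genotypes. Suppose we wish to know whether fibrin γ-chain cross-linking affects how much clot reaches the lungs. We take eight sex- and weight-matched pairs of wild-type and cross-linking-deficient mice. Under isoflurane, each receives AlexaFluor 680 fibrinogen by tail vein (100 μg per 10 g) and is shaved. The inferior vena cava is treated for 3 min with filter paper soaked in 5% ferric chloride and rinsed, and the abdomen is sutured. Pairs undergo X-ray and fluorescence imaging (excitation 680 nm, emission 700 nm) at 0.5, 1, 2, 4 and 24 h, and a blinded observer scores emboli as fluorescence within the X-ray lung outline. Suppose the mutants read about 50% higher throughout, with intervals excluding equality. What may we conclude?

Fluorescence within the lung outline includes circulating labelled fibrinogen and tissue autofluorescence as well as emboli. Autofluorescence is relatively weak at these wavelengths, but the blood contribution could be substantial. Both groups, however, receive the same tracer dose by weight, the same surgery and the same imaging. A shared background pulls their ratio towards one. To create the excess, background would have to be at least 50% higher in mutants, already at 30 minutes and still at 24 hours. Loss of cross-linking sites gives little reason for such a change in blood volume, vascular leak or clearance of soluble tracer. Uninjured, labelled mice would measure this background and refine the effect size.

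A second consideration is that lung signal reflects both arrival and removal of clot. Slower removal could mimic greater embolism, but less cross-linked fibrin should dissolve at least as readily as normal fibrin, and the difference is present from the first scan.

The reasonable conclusion is that deficient γ-chain cross-linking increases the clot burden reaching the lungs in this model, consistent with less stable thrombi shedding more material. The 50% figure describes fluorescence, so it is not a count of emboli and may understate the proportional increase in embolic material.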